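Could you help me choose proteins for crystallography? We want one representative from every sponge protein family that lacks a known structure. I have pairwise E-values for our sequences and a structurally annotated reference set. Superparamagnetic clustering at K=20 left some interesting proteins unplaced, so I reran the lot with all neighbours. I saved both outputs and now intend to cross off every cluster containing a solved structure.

Rebuild the families before crossing anything off. Extra edges can blur previously sound clusters, making an unsolved family appear solved, even when the newly placed proteins are mostly correct.

Run K=2, 6, 20, 64 and finally all neighbours. Each time, lock the clusters that melt without splitting further, and pass on only their most central members plus unplaced proteins. Select targets from those protected assignments.

Support for this error pattern is limited, so also score the reference proteins in your saved outputs, separating those clustered in both from those gained or lost.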